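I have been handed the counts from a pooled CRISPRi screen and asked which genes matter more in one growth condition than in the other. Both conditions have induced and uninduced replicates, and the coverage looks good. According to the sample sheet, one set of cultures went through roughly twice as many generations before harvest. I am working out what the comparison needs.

Depletion can level off, so dividing fold changes by generations could manufacture hits. I'll plot long against short log2 fold changes. Unless they scale with generations, I'll estimate strain doublings, n = m + log2((x + 0.5)/b), from culture generations (m) and induced (x) and mean uninduced (b) counts per million. Cyclic LOESS across all induced samples gives n*. I'll rebuild counts as b × 2^(n* − m), restore read totals, round, and test the condition-by-exposure interaction. Exposure means induction status if the replotted slope is near one, and induced generations if it matches their ratio. This could hide real global differences, so I'll check individual mutants.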